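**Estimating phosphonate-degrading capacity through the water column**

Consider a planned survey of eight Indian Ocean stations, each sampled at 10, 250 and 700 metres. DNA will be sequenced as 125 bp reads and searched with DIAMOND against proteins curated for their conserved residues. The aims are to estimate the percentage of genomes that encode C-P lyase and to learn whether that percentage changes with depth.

C-P lyase requires several subunits, and an estimate of its prevalence should hold whichever one is counted. The catalytic gene phnJ is the customary choice, yet in much of the surface ocean it returns approximately ten times the abundance of phnI, with phnM also far below it. In pooled global data, phnI declines into the mesopelagic while the other two increase modestly. Curation and the cutoffs below do not remove these conflicts, which makes the comparison in step 4 the essential part of the procedure.

1. Count hits to phnI, phnJ and phnM, using identity cutoffs of 50%, 60% and 55%, respectively.
2. Calculate hits ÷ gene length for recA, atpD, tufA, gyrB and hsp70. Their mean is the sample's genome baseline.
3. For each phn gene, calculate hits ÷ gene length ÷ mean copies per carrier genome ÷ baseline. Multiply by 100 for a percentage.
4. Within the same samples, compare the three percentages, the taxonomy of the best hits, and the direction of change from 10 to 700 metres.
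5. If a single lineage accounts for an excess, as Actinomycetia may for phnJ, search about 100 of those reads against a general protein database. Determine whether that lineage's genomes contain the partner genes and whether the reference set represents them.
6. As a first attempt at correction, exclude hits demonstrated to be false or add absent references. Recount and repeat step 4, since these changes are not proven to close the gap.

The reason for the discrepancy is still open. Pieces of functionally different proteins may add to phnJ, or incomplete references may miss phnI, so the smallest estimate cannot be taken as the safe one.

State a pathway percentage or depth trend only where the three subunits support it. For all remaining stations and depths, tabulate each gene and describe the result as unresolved.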